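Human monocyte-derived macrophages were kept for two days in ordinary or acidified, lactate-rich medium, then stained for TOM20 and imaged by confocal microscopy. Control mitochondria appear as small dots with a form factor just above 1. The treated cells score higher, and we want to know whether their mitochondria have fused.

Measure mitochondrial size independently before interpreting the rise. Software converts each outline into perimeter²/(4π × area). A circle gives (2πr)²/(4π × πr²) = 1, the minimum. Pinching it into two equal touching circles of radius s gives (4πs)²/(4π × 2πs²) = 2. Division can therefore raise the score, just as elongation can.

Size separates these possibilities. In electron micrographs from the same time point, measure the greatest edge-to-edge distance of 100–150 profiles per condition across several donors. Smaller profiles support fragmentation, while longer profiles with continuous tubules support elongation. Budding itself remains an inference unless you watch it live.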